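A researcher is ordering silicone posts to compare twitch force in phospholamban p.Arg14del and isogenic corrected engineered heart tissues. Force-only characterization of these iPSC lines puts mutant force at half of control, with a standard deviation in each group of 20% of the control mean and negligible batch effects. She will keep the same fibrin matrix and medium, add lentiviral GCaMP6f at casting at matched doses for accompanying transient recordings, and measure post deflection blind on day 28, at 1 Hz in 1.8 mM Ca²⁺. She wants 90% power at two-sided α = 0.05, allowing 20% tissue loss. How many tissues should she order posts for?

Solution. The stated difference is 50% of control force and the standard deviation is 20%, giving a standardized effect of 2.5. For a two-sided, two-sample t test, four tissues per group provide about 84% power and five about 93%. Dividing five by 0.8 and rounding up gives seven per genotype, or fourteen in total, provided the earlier effect carries over.

Batch variation is negligible, so no allowance for clustering is needed. Matrix and medium are unchanged, and fixed pacing and bath calcium prevent differences in beating rate or calcium supply from masquerading as genotype. Any general burden from lentivirus should fall similarly on both lines at matched doses.

The sensor itself is harder to dismiss, because the effect size came from force-only tissues. GCaMP6f is a calmodulin-based calcium buffer, and it will be present throughout four weeks of maturation. Phospholamban regulates calcium reuptake, so the mutant's weakness may depend on the very calcium disturbances that a buffer dampens. Equal doses could then have unequal consequences, partly relieving the mutant while leaving controls unchanged or slightly weaker. A small force gap would look like a mild mutation even if the reporter had narrowed it.

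The possible cost is substantial. If the gap halved, the standardized effect would be 1.25, requiring about fifteen surviving tissues per group, or thirty-eight cast overall. That figure is only illustrative, and extra replicates would still estimate a phenotype altered by the sensor. Keeping the force comparison free of GCaMP6f preserves the conditions on which the calculation rests.

She should order posts for 28 tissues, casting seven per genotype without virus for the primary force comparison and seven per genotype with GCaMP6f for the accompanying transients. The second set is a practical allocation, since no transient effect size is given. Masking by the sensor is a credible risk of unknown size, while the power estimate for the untransduced set is reasonably secure.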